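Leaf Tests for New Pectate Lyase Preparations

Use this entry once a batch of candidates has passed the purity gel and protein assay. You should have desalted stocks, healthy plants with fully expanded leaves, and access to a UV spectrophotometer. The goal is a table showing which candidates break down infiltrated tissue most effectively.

1. Find every candidate's pH optimum first, because one buffer for all can make a strong enzyme appear inactive. Prepare overlapping acetate, MES, Tris and glycine buffers (50 mM, pH 3.8 to 10) with 0.2% polygalacturonate and 0.1 mM calcium chloride. Add 10 µL of stock per 190 µL and compare blanked slopes at 235 nm.
2. Dialyze each candidate at its own optimum so that none is handicapped. Exclude phosphate, which removes calcium from solution.
3. Centrifuge and remeasure protein and activity, since dialysis can cause losses. Equalize calcium and protein, starting at 0.3 to 0.5 mg/mL.
4. Infiltrate beside the matching final dialysate, which exposes buffer injury. If injury appears, weaken the buffer or moderate its pH. Add inactivated enzyme to confirm that damage needs catalysis.
5. Include a common-buffer series. This procedure rests on slight evidence, and the series shows its effect on your proteins.
6. Log softening at five hours and daily through day seven, listing dry necrosis separately because it is not maceration.
7. Reassay apparent failures, which may have lost activity, and tabulate ranks with their pH values.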